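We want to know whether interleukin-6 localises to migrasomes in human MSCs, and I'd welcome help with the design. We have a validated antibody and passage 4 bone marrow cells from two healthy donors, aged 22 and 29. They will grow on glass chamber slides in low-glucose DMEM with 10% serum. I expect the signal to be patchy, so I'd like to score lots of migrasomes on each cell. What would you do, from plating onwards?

Your answer will depend on having enough migrasomes to score, so start with the slide. Most people would use fibronectin, but cells like yours bear more migrasomes apiece on poly-L-lysine after 24 hours.

Coat the chambers with poly-L-lysine at 5 µg/cm², and on the first run give some fibronectin at 5 µg/cm² instead. Fix at about 24 hours. Longer culture lowers the count per cell on fibronectin, and the timing on poly-L-lysine has yet to be optimised.

Stain with fluorescent wheat germ agglutinin, your interleukin-6 antibody and a TSPAN4 antibody, including your normal negative controls. The fibronectin chambers are the positive control for TSPAN4. Count lectin-stained migrasomes on at least 50 cells per coating, and repeat in an independent culture.

Having more to image doesn't show that they function alike, so use fibronectin if you later test chemoattraction or uptake, where those assays are known to work. For this localisation question, score interleukin-6 in TSPAN4-positive migrasomes on poly-L-lysine, falling back on fibronectin only if your counts show no benefit.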